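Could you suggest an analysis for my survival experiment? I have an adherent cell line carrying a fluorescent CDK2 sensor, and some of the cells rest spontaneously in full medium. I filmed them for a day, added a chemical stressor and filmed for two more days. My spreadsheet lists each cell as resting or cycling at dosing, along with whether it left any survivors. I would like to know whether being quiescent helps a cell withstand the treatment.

Survival data like yours arise while stress is pushing cycling cells into quiescence, sometimes most of them. Their better survival is credited to your cycling group, which can hide protection.

Extract the sensor signal for the remaining two days, including daughters. Plot separate survival curves for lineages that were quiescent at dosing, those that turned CDK2-low afterward, and those that stayed active. Because switching takes time, also classify living cells once most switches are over and compare only later deaths. Finally, test p21 knockouts, which lack spontaneous quiescence. Protection predicts extra deaths under stress, beyond any seen with vehicle.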